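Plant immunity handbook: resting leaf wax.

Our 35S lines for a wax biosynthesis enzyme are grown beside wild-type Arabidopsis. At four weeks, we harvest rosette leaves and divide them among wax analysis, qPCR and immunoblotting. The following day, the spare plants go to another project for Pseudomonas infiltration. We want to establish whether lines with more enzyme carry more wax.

1. Check the harvest order, because Pseudomonas infiltration can lower, raise or spare 35S output and can induce the native gene. Results vary inexplicably between labs, so infection projects must verify their own lines against infected controls when scoring phenotypes. Our leaves are collected before any bacteria are applied.
2. Divide each line's normalised transcript and protein levels by wild-type levels as usual, since these samples represent the tissue analysed for wax.
3. Compare wax loads across at least two independent lines and wild type to guard against insertion effects. No infected samples are needed.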